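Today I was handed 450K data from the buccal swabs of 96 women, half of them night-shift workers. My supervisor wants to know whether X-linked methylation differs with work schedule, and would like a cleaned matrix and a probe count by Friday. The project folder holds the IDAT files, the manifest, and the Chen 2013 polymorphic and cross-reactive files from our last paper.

Do both files actually reach the X? I can't borrow our last paper's percentage loss, because Chen's polymorphic file has nothing on X or Y. Only the cross-reactive one does. Running them together would shrink my X set and look convincing while leaving it unscreened for variants. I'll merge each file with the manifest and tally unique IDs per chromosome. Then I'll get a recent variant annotation, confirm that it has X entries, and filter at minor allele frequency above 1%. That should cost around 150–180 X probes, but Friday's number will be the actual tally.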